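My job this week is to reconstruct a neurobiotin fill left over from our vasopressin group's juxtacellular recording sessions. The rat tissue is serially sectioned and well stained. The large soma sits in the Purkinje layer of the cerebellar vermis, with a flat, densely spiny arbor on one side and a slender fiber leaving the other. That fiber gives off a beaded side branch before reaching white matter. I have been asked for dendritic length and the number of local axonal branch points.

The soma's place in the Purkinje layer, beneath that flat spiny arbor, tells me this is a Purkinje cell. I would hold off naming processes in a hypothalamic vasopressin magnocellular neuron, because several axon-like processes can emerge there and pass for dendrites. Purkinje cells normally have one axon, so the standard division applies. I will enter the slender fiber as the axon, its beaded branch as a collateral and the spiny arbor as dendrite. After aligning sections and correcting for shrinkage, I can sum dendritic length and count the local axonal forks.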